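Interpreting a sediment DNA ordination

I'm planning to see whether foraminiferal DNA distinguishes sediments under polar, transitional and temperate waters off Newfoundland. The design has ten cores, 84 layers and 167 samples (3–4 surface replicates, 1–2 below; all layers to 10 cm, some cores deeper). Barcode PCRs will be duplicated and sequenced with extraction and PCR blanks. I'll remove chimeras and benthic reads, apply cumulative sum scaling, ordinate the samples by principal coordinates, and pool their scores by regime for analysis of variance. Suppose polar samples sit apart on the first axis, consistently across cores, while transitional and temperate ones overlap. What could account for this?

Let's start with what remains after we remove benthic reads: mostly DNA from planktonic foraminifera that sank from the overlying water. Polar assemblages are typically dominated by Neogloboquadrina pachyderma, whereas transitional and temperate waters share a broader set of species. That gives us a natural reason for one group to separate and two to overlap.

Could unequal numbers of pooled samples do it instead? We ordinate individual samples and only then group their scores, so a larger group doesn't accumulate extra taxa. Numbers can influence the direction of an axis, but cannot separate samples of the same composition. Layers and replicates do share a core, so an analysis of variance treating all 167 as independent would overstate significance. Still, that cannot move the points, and the separation holds across cores.

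Next we ask whether the scaling suits this material. Cumulative sum scaling was developed for microbial surveys with enough taxa and reads to give stable count quantiles. Our planktonic fraction may be sparse, especially in deep layers where DNA has degraded. To produce this pattern, though, poor recovery would have to follow water regime throughout the cores. Decay with burial should mainly separate deep layers from shallow ones, and every core supplies the top 10 cm. We can confirm this by comparing that shared interval using relative abundances, but scatter is likelier than a false polar cluster.

So the likeliest explanation is that the sediment DNA records a real difference in the overlying plankton, with a distinct polar assemblage. Transitional and temperate sites plausibly overlap because they share species, and because shifting fronts and sediment mixing blend their inputs over time, although they could still differ on another axis. We should identify the taxa driving the first axis, expecting N. pachyderma on the polar side, and test the regime effect with the ten cores as the independent units.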